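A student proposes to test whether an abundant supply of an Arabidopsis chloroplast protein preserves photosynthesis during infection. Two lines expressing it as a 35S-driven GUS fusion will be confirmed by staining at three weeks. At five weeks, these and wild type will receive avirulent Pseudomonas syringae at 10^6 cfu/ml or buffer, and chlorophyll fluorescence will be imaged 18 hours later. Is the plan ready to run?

Observe that the input is confirmed before the perturbation, while the outcome is recorded after it. This is safe only if the perturbation leaves the input alone, and in living tissue the abundance of any protein can change with the cell's state.

At this dose, a 35S-driven GUS fusion can stain more weakly by 14 to 20 hours, despite the reputed stability of GUS. The evidence for that decline is thin, and other laboratories see steady or rising output with other constructs, for reasons unknown. The early stain could thus err either way, and a lack of protection might be blamed on a protein that was no longer abundant.

The plan needs a check in the imaged leaves. Harvest them immediately, along with the buffer controls, and include an untreated baseline. Score staining from 0 to 4 separately in midvein, secondary veins and mesophyll, comparing treatments within each tissue. Because saturated stain can conceal a loss, and GUS reveals nothing about induction of the native gene, also measure transcript and immunoblot for both forms of the protein, using infection-stable references. Overexpression is established only if the infected lines exceed infected wild type at 18 hours.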